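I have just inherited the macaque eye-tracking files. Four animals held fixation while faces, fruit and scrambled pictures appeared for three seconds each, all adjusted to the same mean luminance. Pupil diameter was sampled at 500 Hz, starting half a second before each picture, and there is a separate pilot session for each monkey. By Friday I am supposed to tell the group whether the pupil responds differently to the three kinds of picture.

Most people would cut the first second as light reflex and average the remainder. But with luminance matched, human pupils can distinguish categories by about 350-500 ms. If faces cause a quick constriction and rebound here, I would see only the rebound and call it dilation.

So my main score will be diameter minus baseline, averaged over all three seconds for every category. I also need an early slope, since a dip and a rise can cancel. I'll fit diameter = a + b × time and compare b within each animal, reading negative values as constriction. The human window of roughly 400-650 ms rests on thin evidence and may not suit monkeys, so I'll set mine where the pilot traces separate.

I'll fix an early/late split at two seconds now, plot complete traces, and note whether cutting the first second changes my answer.

Could contrast or spatial frequency explain a difference? They easily could, so I need control pictures matched on both. Until controls support a perceptual reading, I'll write "stimulus-specific".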